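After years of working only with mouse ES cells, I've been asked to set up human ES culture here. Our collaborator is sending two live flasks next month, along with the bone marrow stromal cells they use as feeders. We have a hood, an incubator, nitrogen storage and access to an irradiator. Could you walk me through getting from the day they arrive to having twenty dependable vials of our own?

Allow two to three months, starting with your collaborator's protocol. Beforehand, confirm approvals and request the stroma early, so you can bank it and prepare irradiated feeders. Human cells usually get bFGF rather than LIF, typically 4 to 10 ng/ml in DMEM/F12 with 20% KSR.

On arrival, replace the medium, quarantine and test for mycoplasma. Feed daily, remove differentiated patches and split about 1:3 every five to seven days as collagenase clumps.

Freeze three insurance vials early. On mesenchymal feeders, added bFGF can suppress recovery, and freezing Accutase single cells can yield more colonies than clumps. This is uncertain for marrow stroma, so grow spare wells without bFGF for several passages, freeze both ways and thaw with and without it. Count undifferentiated colonies around day 12.

Using whichever works best, expand to about 24 six-well-plate wells and freeze one well per vial in 90% KSR with 10% DMSO at 1°C per minute, transferring to nitrogen next day.

Thaw two vials with 10 µM Y-27632, keeping cultures going until recovery, mycoplasma, karyotype, STR identity and OCT4 checks pass.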